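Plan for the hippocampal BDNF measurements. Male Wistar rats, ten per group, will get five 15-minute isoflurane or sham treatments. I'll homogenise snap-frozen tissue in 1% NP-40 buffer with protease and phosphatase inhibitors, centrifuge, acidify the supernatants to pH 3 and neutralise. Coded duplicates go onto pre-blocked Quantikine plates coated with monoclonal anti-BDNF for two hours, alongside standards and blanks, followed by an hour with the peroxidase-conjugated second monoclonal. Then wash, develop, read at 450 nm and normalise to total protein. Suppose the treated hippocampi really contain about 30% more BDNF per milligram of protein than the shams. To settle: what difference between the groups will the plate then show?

The plate will reproduce the true ratio if its signal is proportional to BDNF and recovery is similar in both groups. One threat is antibody binding to other proteins in the crude extract, since a shared background would shrink the percentage difference, and buffer blanks would not reveal it. To reduce 30% to 15%, however, that background would have to equal the entire genuine sham signal. An unrelated protein would generally need to bind both monoclonals and survive washing, and the hippocampus is among the richest brain regions for BDNF. Background on that scale is therefore unlikely.

Incomplete recovery is another possibility, because detergent extraction and acid treatment may not release all the BDNF, and the lysate may depress binding relative to the standards. Losing the same fraction in both groups changes the absolute concentrations but preserves their ratio. Nothing about brief isoflurane exposures suggests substantially different recovery from identically processed tissue. Mature rat and human BDNF also share the same sequence, so species recognition is no obstacle.

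With samples inside the standard range, the plate should show roughly 30% more BDNF per milligram of protein in the treated group, a treated-to-sham ratio of about 1.3.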